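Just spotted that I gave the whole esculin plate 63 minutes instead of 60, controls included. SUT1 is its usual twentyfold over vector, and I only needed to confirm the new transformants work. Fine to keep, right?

Yes, keep it. Three extra minutes is only 5% longer, the controls had the same incubation, and your usual twentyfold signal over vector confirms that the new transformants work. Note 63 minutes in your records and carry on, making glycerol stocks if you haven't already.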